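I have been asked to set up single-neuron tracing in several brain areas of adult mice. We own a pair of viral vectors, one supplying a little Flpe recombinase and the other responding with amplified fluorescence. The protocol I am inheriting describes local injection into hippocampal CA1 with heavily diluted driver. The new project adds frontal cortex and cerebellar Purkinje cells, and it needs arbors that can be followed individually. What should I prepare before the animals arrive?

I should titrate the driver separately in each new area. With local PHP.eB vectors, CA1 is sparse at driver:amplifier ratios of 1:10,000–1:1,000, whereas Purkinje cells reach similar sparseness at about 1:30. That is 30–300 times more driver, so copying my inherited protocol could leave me short of cells.

I will prepare 1:30, 1:300 and 1:3,000, keeping the amplifier constant and adding a fixed dose of a constitutive marker in another colour. Dividing labelled cells by marker-positive cells will let me distinguish sparse switching from a poor injection. At three weeks I will see which mixture gives separable arbors, remembering that the centre will be more crowded.

Those ratios are stock volumes for a TRE-tight driver at 1.85 × 10^13 vg/ml and an amplifier at 1.33 × 10^13 vg/ml, so I must check our capsid, promoter and titres. My opening choices, which the sections may improve on, are 1:30 for Purkinje cells and 1:300 for frontal cortex. I will order pilot animals first and fix each area's dose from their counts.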